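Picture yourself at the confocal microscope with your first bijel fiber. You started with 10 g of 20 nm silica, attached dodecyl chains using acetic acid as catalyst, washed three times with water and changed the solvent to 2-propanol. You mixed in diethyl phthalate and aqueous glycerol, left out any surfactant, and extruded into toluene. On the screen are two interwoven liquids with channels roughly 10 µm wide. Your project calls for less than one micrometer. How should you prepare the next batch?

The most useful instrument now is a pH meter. After three washes, your dispersion still sits near pH 3, and the last water the particles meet influences their charge in alcohol. Raise that pH to 7–8 and you can expect channels about a tenth as wide.

Some of you will object that charged particles should reach an interface more slowly and jam it later. That is reasonable, but it gives the wrong answer here. Nor would a contact angle have warned you, since it moves only around ten degrees over this range.

So let us make the batch. Multiply silica mass by specific area and silanol density, take your target fraction, and divide by Avogadro's number. For 10 g at 140 m²/g and 4 silanols/nm², 13% comes to 1.2 mmol of silane. React it in ethanol, water and acetic acid at 70 °C, and do your three water washes.

Now, before any 2-propanol goes in, add 0.1 M NaOH until you measure pH 8. Creep up on it, because past pH 10 you dissolve silica. Then centrifuge into 2-propanol twice, ending with 30–40 wt% solids. Make sure the particles have not clumped and their electrophoretic mobility has become a little more negative.

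Your precursor takes 16 wt% particles in a near-critical blend, roughly 43 volumes of 2-propanol, 21 of diethyl phthalate and 36 of 30 wt% aqueous glycerol. Extrude into toluene and measure pores all the way to the center, because a beautiful edge proves little. Plain hexane can destroy the fiber, so for imaging only, use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide.

Try neighboring combinations too, including 17% at pH 7, since coverage shifts the best pH. We lack a proven mechanism, so repeat that screen whenever you change liquids, and test before applying any of this to bijels made with surfactant or by a thermal quench.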